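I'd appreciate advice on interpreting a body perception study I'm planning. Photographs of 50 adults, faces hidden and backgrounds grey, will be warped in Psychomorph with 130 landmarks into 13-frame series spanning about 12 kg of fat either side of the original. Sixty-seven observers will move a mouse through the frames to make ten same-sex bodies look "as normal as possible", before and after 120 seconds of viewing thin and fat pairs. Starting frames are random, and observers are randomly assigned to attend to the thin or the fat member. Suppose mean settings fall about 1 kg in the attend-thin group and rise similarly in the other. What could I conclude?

Let's see what else each step could do. Warping can stretch backgrounds and skin texture, but plain grey shows no distortion, and both groups see the same frames. The mouse could encourage a habitual hand position, but random starts and assignment leave no reason for opposite shifts. With frames about 2 kg apart, we can still resolve 1 kg by averaging across bodies and observers.

The instruction does have a second effect, because it directs the eyes as well as attention. Observers will probably look longer at their assigned body, which could explain much of the shift. That is a route by which attention works, so it only limits claims about attention independent of gaze. The instruction might also hint at our hypothesis, though observers would have to guess the direction and adjust accordingly. That seems less likely than ordinary adaptation, and a debrief question would help check it.

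Provided the roughly 2 kg difference in change is statistically secure, we can conclude that attending to thin or fat bodies shifts what looks normal towards the attended size, even with identical displays. This fits a short-term, attention-dependent aftereffect, without establishing lasting change or an effect on people's own body image.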